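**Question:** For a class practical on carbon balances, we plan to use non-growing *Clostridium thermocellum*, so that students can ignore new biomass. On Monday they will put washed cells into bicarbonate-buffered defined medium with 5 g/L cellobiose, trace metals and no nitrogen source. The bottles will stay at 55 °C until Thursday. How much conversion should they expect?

**Best answer:** You are simplifying a diet while counting on normal performance. That can fail whenever something besides fuel becomes limiting. Worm larvae, for instance, can stop developing on a modestly reduced ration of heat-killed bacteria, probably because heating has already depleted an essential nutrient.

Your bottles lack nitrogen, and in this species that halts fermentation after about a day, possibly because ammonium activates key glycolytic enzymes. Expect roughly half the cellobiose to remain, and students to conclude wrongly that resting cells cannot keep fermenting.

Supply the normal urea and limit sulfur: leave out sodium sulfate and other bulk sulfate, and cut cysteine tenfold to 0.01 g/L. Cells will double about once, so begin the balance at the plateau. Have students measure lactate and glucose alongside acetate and ethanol. Their yields should use fermented cellobiose, which is moles consumed minus half the moles of glucose released. Ask for separate rates between samples, as fermentation slows markedly at 55 °C.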